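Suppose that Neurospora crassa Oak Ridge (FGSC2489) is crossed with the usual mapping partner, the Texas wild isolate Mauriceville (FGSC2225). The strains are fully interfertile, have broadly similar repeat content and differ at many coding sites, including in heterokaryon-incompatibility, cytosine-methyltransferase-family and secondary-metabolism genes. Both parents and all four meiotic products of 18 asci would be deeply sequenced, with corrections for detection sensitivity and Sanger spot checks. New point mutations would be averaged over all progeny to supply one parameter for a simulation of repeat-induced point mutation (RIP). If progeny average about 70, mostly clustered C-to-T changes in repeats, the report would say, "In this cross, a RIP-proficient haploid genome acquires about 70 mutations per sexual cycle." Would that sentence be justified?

If each parental genome acquired about 70 mutations, you would see the average and pattern you describe. Sequencing both parents excludes inherited variants, complete tetrads and Sanger checks guard against false calls, and your sensitivity correction addresses missed ones. Clustered C-to-T changes in repeats would also be convincing evidence of RIP.

The same average could arise another way, however. RIP acts in the two haploid parental nuclei before they fuse, and meiosis then gives each product, on average, half of each parent's mutations. The progeny mean is therefore the mean of the two parental burdens. Parents acquiring 70 each give 70, but so do parents acquiring 140 and zero. In the second case, the only RIP-proficient genome acquires twice what your sentence says. Recombination would spread those mutations among the progeny, so their totals need not look unusual.

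Can you assume that the parents behave alike? Similar repeat content gives them similar targets, but does not establish similar activity, and full fertility does not demonstrate RIP proficiency. They also differ in cytosine-methyltransferase-family genes, the family that includes the RIP factors RID and DIM-2. Those variants may be harmless, or the shared cytoplasm may compensate for them, but nothing stated establishes either. A strongly unequal contribution remains a real risk, and pooling would conceal it.

Your planned sequences can settle this without another cross, because the many parental differences let you assign mutations to Oak Ridge or Mauriceville chromosomes from their flanking markers.

The sentence would thus not be justified by the average alone. Split the mutations by parent of origin before fixing the parameter, keeping your wording if both genomes acquire about 70 and otherwise reporting and simulating the two rates separately.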